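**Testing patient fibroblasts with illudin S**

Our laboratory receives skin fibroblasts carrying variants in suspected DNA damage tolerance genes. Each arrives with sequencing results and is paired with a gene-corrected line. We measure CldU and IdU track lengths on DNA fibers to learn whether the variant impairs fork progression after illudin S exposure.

Most fiber protocols add the second label immediately after treatment to keep tracks close together. That can miss a defect here, because illudin S needs activation and its effect develops over the hours following washout.

1. Apply 25 µM CldU for 30 minutes, then wash. This records undamaged replication.
2. Apply 50 ng/ml illudin S for one hour, then wash, so exposure is uniform.
3. **Incubate for three hours without drug or label.** This lets the defect emerge and takes priority over track continuity.
4. Apply 250 µM IdU for 30 minutes, rinse with cold PBS and harvest. Equal pulses make lengths comparable.
5. Divide median IdU length by median CldU length for each sample. Do not pair tracks, since forks start and finish between pulses.
6. Include identically timed vehicle dishes for every line, expecting ratios near one. Include polymerase κ-depleted cells to confirm drug activity, since corrected cells may show no shortening.

The interval is provisional. For each new background, test zero, one and three hours, and adopt the shortest that clearly resolves depleted from normal cells.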